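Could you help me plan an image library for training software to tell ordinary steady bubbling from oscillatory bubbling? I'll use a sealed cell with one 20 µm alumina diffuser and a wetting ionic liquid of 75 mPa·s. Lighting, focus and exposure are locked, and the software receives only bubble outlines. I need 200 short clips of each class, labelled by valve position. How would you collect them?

A classifier can cheat by learning the background or illumination, but yours sees only outlines taken with fixed optics. The weaker point is that your labels describe a present setting, while the thing being imaged may also reflect earlier ones. When a system is slow to forget one condition, examples filed under the other become a mixture of both.

After oscillation, a diffuser in a liquid like yours produces steady bubbles that are about 25–45% undersized, probably because its pores have been wetted and narrowed. Their distribution tends to look like a blend of your two classes. This continues for some 30 minutes, and perhaps until drying. Toggling the valve between clips would thus teach the software a false picture of ordinary bubbling, and make the classes seem more alike than they are.

In each session, capture every steady clip before any oscillation reaches the diffuser. Begin with it clean and dry, and isolate the cell for tuning. Let size stabilize and take, say, 50 steady clips. Then switch, match mean outlet flow, let it stabilize again and take 50 oscillatory clips. Do four such sessions, draining, cleaning and drying the cell and diffuser between them and checking that the initial steady sizes return. Any steady clips taken after oscillation need a third label, with the time since switching, and must stay out of the steady class.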